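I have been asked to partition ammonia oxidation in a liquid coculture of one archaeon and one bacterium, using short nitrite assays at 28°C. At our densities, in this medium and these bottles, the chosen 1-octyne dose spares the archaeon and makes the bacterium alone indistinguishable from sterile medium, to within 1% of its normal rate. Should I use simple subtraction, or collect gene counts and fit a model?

Subtraction treats an inhibited organism as a missing one, and a remnant of activity can spoil such a baseline. Plant cells with an uninduced auxin synthesis gene, for instance, can make enough hormone to grow better. In sediment, bacteria escaping octyne can inflate the archaeal share, which is why I would check bacterial amoA growth and estimate inhibition there.

For that to matter here, the bacterium would have to retain appreciable activity. But under these very conditions it matches having no cells at all, in an assay that would reveal a few percent. This is a validated culture, where octyne does its job.

I will subtract. The rate with octyne is archaeal, and the uninhibited rate minus that is bacterial.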